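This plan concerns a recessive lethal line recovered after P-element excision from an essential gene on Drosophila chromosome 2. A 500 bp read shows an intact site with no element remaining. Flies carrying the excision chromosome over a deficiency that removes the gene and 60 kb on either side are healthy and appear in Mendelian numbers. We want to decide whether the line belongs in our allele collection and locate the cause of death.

Rationale. A clean insertion site can mislead when a small indel lies a kilobase or two away in the same gene. Where lethality maps to the locus, or has not been mapped, that possibility calls for sequencing the whole gene and its flanks against the parent. Here the excision chromosome supports normal survival when it supplies the only copy of the region. A recessive lethal lesion in the gene or its flanks would have been exposed in those flies. We will therefore treat the lethality as a mutation elsewhere and map it in the ordinary way, without extended sequencing of the target.

Procedure.

1. We will maintain the line over CyO and record it as "element lost, insertion site intact, lethality complemented by spanning deficiency." It will be excluded from the allele collection.
2. We will cross it to any other lethal lines from the screen that also complement the deficiency. Failure to complement one another would suggest a shared background mutation.
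3. We will map the lethal roughly by recombination with a marked second chromosome, using heterozygous females because males lack meiotic crossing over.
4. We will cross the line to deficiencies covering the resulting interval. When both parents carry CyO, complementation gives about one third straight-winged adults. We will score about 100 offspring per cross and repeat any cross lacking that class.
5. We will narrow the interval with overlapping deficiencies and then test available mutations in the genes it contains.

Reporting. We will describe the line as carrying a second-site lethal and give its map position with the supporting counts. If the mutation lies in a gene of no interest to the project, the stock will be retired.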